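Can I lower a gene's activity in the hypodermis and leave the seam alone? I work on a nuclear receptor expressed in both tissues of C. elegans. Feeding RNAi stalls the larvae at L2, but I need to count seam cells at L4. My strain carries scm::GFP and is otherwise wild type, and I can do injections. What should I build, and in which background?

Keep your current background and express an intron-spaced hairpin from dpy-7syn1. Avoid the native dpy-7 promoter, which is weakly active in dividing seam cells. Although worm RNAi is systemic, expect local knockdown. A GFP hairpin driven by a dpy-7 promoter, apparently this variant, can strongly silence the hypodermis while the seam stays bright.

The evidence is thin and other labs' results on spread are mixed, so check first. Run a GFP hairpin against reporters in both tissues, imaging carriers and non-carrier siblings at matched exposures. If the seam dims, retest in a sid-1 transport mutant.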